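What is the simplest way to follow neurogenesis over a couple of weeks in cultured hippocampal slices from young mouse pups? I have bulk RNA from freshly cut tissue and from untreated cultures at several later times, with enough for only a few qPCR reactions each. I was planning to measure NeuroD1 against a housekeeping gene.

Switch your target to DCX, and include Hes5 if the RNA stretches. Although NeuroD1 marks differentiating progenitors in animals, its bulk level in culture can look unchanged while granule cell production falls around 90%. DCX and Hes5 do decline, typically to about half by day 3 and a quarter later. Express each as 100 × 2^−(ΔCt − mean fresh-tissue ΔCt), where ΔCt is target minus housekeeping Ct. These percentages understate the neuronal decline, and the evidence is limited, so confirm the trend with BrdU/Prox1 counts in matched slices.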